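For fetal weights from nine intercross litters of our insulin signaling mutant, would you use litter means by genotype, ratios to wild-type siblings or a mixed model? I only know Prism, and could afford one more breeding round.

I'd use a mixed model, with genotype fixed and litter random. It compares siblings, which removes most variation from gestational age and litter size, and it keeps litters that lack a genotype. You can get a sound version in Prism 8 or later by feeding it litter means.

Make a Column table with one row per litter and columns for wild type, heterozygote and homozygote. Enter each genotype's mean weight, leaving blanks where it is absent, and log transform, since growth effects tend to be proportional. Choose one-way ANOVA with each row matched and the mixed-effects option for missing values, followed by Dunnett's comparisons against wild type. Back-transform the differences and confidence intervals to report percentages of wild-type littermate weight, and plot the means with a line joining each litter.

The limitation is that a mean of one fetus counts as much as a mean of four. Modeling individual fetuses is better if numbers are very uneven or you need to adjust for sex. A colleague can do that quickly in R with lmerTest, using lmer(log(weight) ~ genotype + sex + (1|litter)). Ratios to wild-type siblings are good for display, but I wouldn't test them, because the denominator often rests on one or two fetuses and litters without wild types are lost.

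Nine litters is usually enough for a large growth defect. Before testing, decide on the smallest difference that matters and check the standard deviation of the within-litter differences. Nine complete pairs give about 80% power for an effect of 1.1 standard deviations, so a spread of 8% lets you detect roughly 9%, slightly more after correction for multiple comparisons.

For the sibling comparison, I'd breed again only if fewer than about six litters contain both homozygotes and wild types, or you care about a subtle heterozygote or sex effect. If you do, fix the number of litters beforehand, collect at the same gestational time, and record sex and placental weight too.

If heterozygous dams could have altered glucose control, the whole litter's weight might shift, which sibling comparisons would miss. To check, spend the round on wild-type × wild-type matings alongside more intercrosses, using dams from the same colony matched for age and parity. Compare the two wild-type groups by unpaired t test, one mean per litter, and don't pool them. Agreement within a narrow confidence interval means siblings suffice. If they differ, check mating times and litter sizes, then report both baselines.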